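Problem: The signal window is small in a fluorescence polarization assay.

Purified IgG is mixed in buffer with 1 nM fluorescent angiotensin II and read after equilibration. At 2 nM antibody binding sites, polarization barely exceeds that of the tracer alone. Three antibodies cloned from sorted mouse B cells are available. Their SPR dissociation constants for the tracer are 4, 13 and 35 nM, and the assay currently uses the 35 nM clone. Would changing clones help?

Likely cause: Too little tracer is bound. With 2 nM sites and a KD of 35 nM, only about 5% is in complex.

Assessment: SPR values can mislead when antibodies are expressed as B cell receptors, where capture and retention may follow a different order. That application calls for titration and dissociation measurements on the cells themselves. Here, purified IgG binds tracer in buffer, so the soluble affinities are the appropriate guide.

Remedy: Switch to the 4 nM clone. Hold the tracer at 1 nM and titrate antibody from about 0.1 to 200 nM binding sites, counting two sites per IgG. Choose a concentration that binds roughly 50% to 80% of the tracer. For a bound fraction f, the total site concentration required is KD × f/(1 − f) + f × total tracer. Half binding therefore needs about 4.5 nM sites.

If the window remains small at saturation, check the tracer for free dye, and consider whether a flexible linker lets the fluorophore rotate while the peptide is bound.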